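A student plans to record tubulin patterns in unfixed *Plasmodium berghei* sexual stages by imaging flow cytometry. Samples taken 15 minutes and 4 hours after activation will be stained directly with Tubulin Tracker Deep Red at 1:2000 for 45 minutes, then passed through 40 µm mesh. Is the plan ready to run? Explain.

Model answer: The signal depends on a reagent crossing a boundary, and failure to cross can be mistaken for a biological negative. Similarly, a porous insert between two cultures can hide lipid transfer, possibly by retaining large carriers.

That error requires a stage that keeps the dye out. Intact 24-hour ookinetes can do so, and then seem to lack microtubules. Reports are mixed, so work on that stage should check whether 2 minutes in 250 µg/mL lysophosphatidylcholine, followed by washing, uncovers staining in some cells.

This student's sampling ends at 4 hours, however, and these early stages admit the dye unaided. The plan can run as written, without permeabilization. Activating males and male gametes should label, and females or zygotes should show a discrete focus at 4 hours.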